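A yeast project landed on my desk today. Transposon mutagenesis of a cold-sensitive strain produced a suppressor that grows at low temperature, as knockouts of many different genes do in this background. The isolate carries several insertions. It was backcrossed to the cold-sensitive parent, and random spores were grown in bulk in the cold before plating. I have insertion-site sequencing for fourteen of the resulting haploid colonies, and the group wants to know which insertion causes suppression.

What does growth in the cold tell me about a colony? It has a suppressor, but possibly a new one. Many genes can mutate to give this phenotype, and the culture conditions favored any such mutant. If I demand an insertion in all fourteen, one newcomer could eliminate the right gene, however deeply we sequence. I need to allow for that before filtering.

1. I will start with an exception rate of e = 0.05. This is a guess, and the true rate here may be much lower. At that rate, demanding unanimity loses the causal insertion with probability 1 − (1 − e)^14, or about half.

2. I will allow the smallest number of absences, k, for which the binomial probability of at most k exceptions exceeds 95%. One absence gives about 85% and two give about 97%, so my cutoff is twelve of fourteen. An unlinked insertion inherited by half the spores passes less than 1% of the time.

3. I will check which colonies shared a culture, because clonal copies of one new suppressor count as a single event. Candidates get ranked by concordance, and near misses stay even if something matches perfectly.

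4. I will genotype more progeny, confirm absences by PCR, and update e. Then I will cross each suppressed noncarrier to an original-suppressor strain of opposite mating type and dissect tetrads at the permissive temperature. Frequent cold-sensitive spores indicate suppressors at different loci, so that exception does not count against the candidate. A noncarrier whose suppressor proves allelic does count against it.

5. If the surviving insertions are linked, I will find recombinants between them and see which insertion suppression follows.

6. Finally, I will disrupt the favored gene independently in the cold-sensitive parent and test its growth. I will name the gene only once a second allele also suppresses.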